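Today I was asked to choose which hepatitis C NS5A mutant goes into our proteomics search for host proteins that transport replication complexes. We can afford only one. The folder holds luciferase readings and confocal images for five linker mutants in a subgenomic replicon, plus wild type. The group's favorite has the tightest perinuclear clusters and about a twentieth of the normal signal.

This search assumes a specific positioning defect, but I could be looking at feeble replication. First I'll image the favorite replicon alongside two domain II mutants whose replication and NS5A levels are just as low that day. If only the favorite clusters, it goes forward. If all three do, I can't justify a transport screen yet.

A plasmid shortcut won't decide this, because plasmid and replicon patterns sometimes diverge. Whichever result it gave would need confirming during replication. Other groups' findings are inconsistent, so I'll repeat my comparison before we spend anything.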